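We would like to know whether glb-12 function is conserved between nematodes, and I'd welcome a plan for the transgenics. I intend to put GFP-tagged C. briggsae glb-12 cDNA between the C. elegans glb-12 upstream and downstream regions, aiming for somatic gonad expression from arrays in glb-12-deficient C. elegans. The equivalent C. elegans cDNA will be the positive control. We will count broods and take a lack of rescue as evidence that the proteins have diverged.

Both constructs need the native C. elegans glb-12 introns supplied alongside them. The flanks alone do not drive somatic gonad expression from arrays, so your present design could leave a perfectly functional protein looking inactive, and your positive control has the same gap. Enhancers within the introns may end up beside the promoter in the array, or a shift in array copy number or composition may lift weak expression into view.

1. Using C. elegans genomic DNA as template, make three short PCR products: one for intron 1, one spanning introns 2 and 3, and one for intron 4. These are the introns that belong with your flanks, so use them for the C. briggsae cDNA too.

2. Amplify each rescue construct, from flank to flank, as a linear product.

3. Mix each construct at 25 ng/µL with your marker and 2 ng/µL of each fragment. That keeps the fragments within 2–6 ng/µL both singly and in total. I suggest co-injection because it works with the constructs as designed, and I wouldn't claim that it outperforms cloning the introns in.

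4. For each construct, also inject a mix without fragments, topped up with carrier to equal total DNA.

5. Before counting any broods, recover three lines per mix and score GFP in the somatic gonad of about ten animals per line. Carrying the marker does not qualify a line for the assay.

6. Count complete broods from expressing lines, their array-negative siblings and wild-type animals in parallel.

Restored broods with the C. briggsae cDNA would support conserved function, while small broods from a line with a dark gonad would tell you nothing about the protein. Pursue divergence only if the C. briggsae fusion is visible in the somatic gonad and still fails where the similarly expressed C. elegans fusion rescues.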